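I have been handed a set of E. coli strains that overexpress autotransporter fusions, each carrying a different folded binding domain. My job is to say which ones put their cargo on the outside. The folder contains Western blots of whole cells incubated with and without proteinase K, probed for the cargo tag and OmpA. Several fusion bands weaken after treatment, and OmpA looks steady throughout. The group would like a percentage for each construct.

Before calculating anything, I need to know how much internal protein the protease reached. A troublesome fusion can make the envelope leaky, and OmpA may barely change while nearly half of a soluble periplasmic protein disappears. A fusion that never left the cell could therefore lose half its band. I will mark these partial digests as undetermined.

I'll split each induced culture, mock-treat one portion, and give the other 100 µg/ml proteinase K for 30 minutes at 37 °C, stopping with PMSF. Then I'll probe for the fusion, OmpA and SurA. Every construct needs its own SurA measurement, because the damage depends on what is expressed.

Dividing treated by mock gives me F for the fusion and S for SurA. If they agree within replicate scatter, I have not demonstrated exposure. If F is clearly smaller, I can offer 1 − F/S as a rough figure, noting that it is unvalidated and assumes equal loss of internal fusion and SurA.

Before naming any winners, I want staining of unpermeabilized cells alongside displayed and periplasmic controls.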